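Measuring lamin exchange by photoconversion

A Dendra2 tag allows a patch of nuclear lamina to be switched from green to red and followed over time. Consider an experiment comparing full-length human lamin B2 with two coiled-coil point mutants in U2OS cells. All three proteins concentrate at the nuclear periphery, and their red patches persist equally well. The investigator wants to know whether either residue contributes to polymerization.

Prepare every construct, including wild type, in two forms, one with CaaX intact and one with its cysteine replaced by serine. Only the first receives a farnesyl group, which can keep poorly polymerized lamin peripheral and slow to disperse. Photoconversion, like photobleaching, cannot tell what restrains a protein. At comparable expression, convert equivalent regions and compare red signal loss between mutant and wild type of the same form. Faster loss exclusively in a nonfarnesylated mutant suggests a defect concealed by anchoring. Direct support comes only from fly lamin, so treat masking as a possibility that this pairing tests.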